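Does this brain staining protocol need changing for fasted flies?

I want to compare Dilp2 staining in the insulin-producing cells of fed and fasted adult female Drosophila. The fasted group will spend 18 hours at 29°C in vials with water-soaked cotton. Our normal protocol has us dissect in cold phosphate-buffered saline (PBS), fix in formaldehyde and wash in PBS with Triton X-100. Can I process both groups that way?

Yes, your normal protocol suits both groups.

The time to reconsider PBS is when it forms the medium that adults inhabit during days of starvation. There is a laboratory genotype whose females, at 29°C, die sooner on PBS medium than on 2% agar supplemented with the holidic diet's minerals and buffer. They manage up to ten days or thereabouts on the latter, which makes it the better default for lengthy fasts. Anyone arguing from those deaths that reserves were gone would also need triglyceride and glycogen values from dying flies, regardless of medium.

Your flies spend their 18 hours with water, and PBS only touches them once you dissect. An effect on the survival of flies housed on it is no reason to change a dissection or wash buffer.

Here is how I would run it.

1. Divide age-matched females between food and wet cotton, with several vials of each. Make sure that the cotton stays wet overnight.

2. Collect both groups at the same time of day and alternate between them as you dissect in cold PBS. Keep the delay before fixation short and equal.

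3. Fix in 4% formaldehyde in PBS for about 20 minutes at room temperature, or for the time already validated for your antibody.

4. Wash three times in PBS with your usual Triton concentration, then block in normal serum.

5. Incubate both groups with aliquots of one primary antibody dilution. Wash, apply the secondary antibody, wash again and mount. Include a brain without primary antibody to judge background.

6. Take stacks through the whole cell cluster at fixed settings, chosen so that the brightest sample does not saturate.

7. Measure background-subtracted intensity in the cell bodies on coded images, and compare groups across independent vials.

Go ahead and use the same bottle of PBS for the fed and fasted brains.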